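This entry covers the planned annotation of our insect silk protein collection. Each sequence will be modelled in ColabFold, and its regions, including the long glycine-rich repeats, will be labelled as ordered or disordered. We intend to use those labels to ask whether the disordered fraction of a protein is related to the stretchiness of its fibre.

1. Count aligned sequences per residue before labelling, because coil without coverage does not demonstrate disorder and could distort the correlation.
2. Rerun poorly covered repeats with Jackhmmer. In Bombyx mori fibroin, it finds hundreds of times more sequences than MMseqs2, turning predicted coil into a consistent, low-confidence fold.
3. For other silks, first compare depth and pLDDT from both searches on one fragment with identical prediction settings, since the effect may not transfer.
4. Label recurring folds as candidates, because coverage does not establish accuracy, and record still-uncovered repeats as unknown.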